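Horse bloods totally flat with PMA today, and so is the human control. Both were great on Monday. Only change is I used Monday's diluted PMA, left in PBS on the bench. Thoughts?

It's almost certainly the PMA. Once diluted in PBS it sticks to plastic and degrades, especially at room temperature in the light, so Monday's tube may have very little activity left. The human control failing too points to a shared reagent rather than the horses.

Bin that dilution and thaw a fresh aliquot of the DMSO stock. Dilute it just before use, mix well and use Monday's final concentration. Before repeating the whole set, run a quick check on the human blood with three tubes:

- Fresh PMA should give a clear response within about 15 to 20 minutes at 37 °C.
- Vehicle alone gives you the baseline.
- A different stimulus, such as opsonised zymosan if you have some, tests the cells and detection independently of PMA.

If fresh PMA works, go straight on to the horses. Today's blood should still respond if it has only been at room temperature for a few hours, but note the delay and set up new tubes. If it has to wait overnight, rebleed for anything you want to compare with Monday, because the burst changes as blood ages. Either way, record the flat run as a technical failure.

If fresh PMA is flat but the other stimulus works, the stock has gone too, so open a new vial. If both are flat, make fresh detection reagent, then check the instrument settings, the incubation temperature and that the blood went into heparin rather than EDTA. I doubt you'll need to go that far.

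For next time, keep PMA at about 1 mg/ml in dry DMSO, in small single-use aliquots at −20 °C or below and protected from light. If that makes the volumes awkward, freeze a 100 µM intermediate stock in DMSO too, keeping final DMSO at around 0.1% where you can. Then a fresh working dilution takes only a minute each day.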